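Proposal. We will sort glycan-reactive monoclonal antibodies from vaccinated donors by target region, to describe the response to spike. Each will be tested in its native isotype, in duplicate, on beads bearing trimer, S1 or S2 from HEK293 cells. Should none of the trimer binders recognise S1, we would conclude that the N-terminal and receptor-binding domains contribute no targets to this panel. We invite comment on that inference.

Review. The inference clears two regions without testing either alone. Absence of binding to a larger construct is evidence about that construct, and need not carry over to its components. Moving the ends of a protein may expose different surfaces or change how glycans mature, though neither has been established as the explanation. In this survey, S1 stands in for both domains, so any error would undercount antibodies against them, and might erase a whole category from your description.

An antibody can give no signal on S1 and a trimer-level signal on the N-terminal domain, with both made in HEK293 cells. Nobody knows how common this is, so you cannot correct the counts afterwards. A control antibody that binds S1 won't rescue the claim either, as it vouches only for its own epitope.

Please add beads for both individual domains, and run every antibody on them. Avoid overcounting in turn, because an isolated domain can attract binding through glycans that are dispensable on spike. For each hit, mutate all the domain's N-linked sites one at a time, complex as well as oligomannose. Carry the candidates into intact soluble spike, singly and in combination, and include a construct lacking the region. Until then, tabulate these antibodies as "binds isolated domain".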